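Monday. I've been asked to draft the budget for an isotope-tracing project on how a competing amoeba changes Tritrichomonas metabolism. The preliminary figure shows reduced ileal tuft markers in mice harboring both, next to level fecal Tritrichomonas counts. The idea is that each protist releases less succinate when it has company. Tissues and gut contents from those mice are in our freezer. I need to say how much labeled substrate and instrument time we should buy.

I should hold the purchase until I've run Tritrichomonas qPCR on the frozen cecal contents. There may simply be fewer protists, since cecal burden can drop while fecal counts stay level, and tuft transcripts follow the cecum. I'll plot each mouse's markers against its cecal copies. A shortfall at matched burden would justify exploring metabolism, while one shared line would weaken our premise. Succinate is no shortcut because cecal levels can stay high anyway, and ileal qPCR fails too often. This relationship has only thin, correlational support, so I want to see it in our animals.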